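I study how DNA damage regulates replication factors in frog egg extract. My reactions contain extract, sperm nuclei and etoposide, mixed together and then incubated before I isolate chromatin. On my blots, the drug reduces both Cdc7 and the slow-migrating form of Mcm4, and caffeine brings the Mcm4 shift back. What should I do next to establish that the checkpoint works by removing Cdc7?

Your etoposide was present while the sperm were decondensing. Topoisomerase II loads rapidly at that stage, and the drug locks it onto chromatin. Such nuclei remain small and recruit Cdc7 poorly even with the checkpoint blocked.

First examine Cdc7 in your caffeine lane. If it is still low, describe that loss as checkpoint-independent. The Mcm4 rescue shows that the checkpoint is necessary, but it may not be sufficient. There is normally enough Cdc7 to overcome the PP1 phosphatase that the checkpoint recruits, so the shift probably disappears only when kinase loss and dephosphorylation coincide.

Next, incubate the sperm at 23 °C for about 30 minutes, check that nuclei have formed, and only then add etoposide. Confirm that the checkpoint still responds. Expect normal-sized nuclei, more Cdc7 and a largely intact shift.

Not every lab sees the same behaviour, so test yours by dosing at 0, 15 and 30 minutes, with and without 5 mM caffeine. At 40, 60 and 90 minutes after sperm addition, measure the nuclei and blot chromatin for topoisomerase II, Cdc7, Mcm4 and PP1.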